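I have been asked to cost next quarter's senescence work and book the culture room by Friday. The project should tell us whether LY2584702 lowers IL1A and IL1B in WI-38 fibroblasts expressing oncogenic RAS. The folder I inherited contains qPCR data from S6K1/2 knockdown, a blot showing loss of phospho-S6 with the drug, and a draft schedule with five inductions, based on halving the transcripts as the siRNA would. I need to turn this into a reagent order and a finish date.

The expected halving comes from removing the kinases, while the only evidence for the drug is a blot. That blot cannot connect the two. In RAS-induced senescence, depleting either S6K lowers cytokines with little change in phospho-S6, whereas LY2584702 suppresses phospho-S6 and lowers IL1A and IL1B only slightly. Five inductions would probably buy us an inconclusive answer, so I must redo the count before pricing anything.

With no transcript data for the compound, I will budget for a 20% reduction and warn that there may be no detectable change. That figure is my planning assumption. In cycles, it is δ = −log2(1 − 0.20) = 0.32.

The first budget item is a pilot, with each independent induction divided between vehicle and drug. It will give me s, the standard deviation of the paired ΔCt differences. It also checks the response in our cells, since the evidence for a weak effect covers just one compound in one fibroblast model.

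The main run needs about 9.5(s/δ)² + 3 pairs for 80% power at two-sided α = 0.025 per gene. A placeholder s of 0.4 gives 18 inductions, where a halving gives five. I should therefore request between three and four times the drafted consumables and hood time, and fix the finish date after the pilot.

The order must cover 2 µM LY2584702 and 25 nM Torin1, both replaced every two days, plus siRNAs for combined S6K1/2 knockdown. Torin1 and the knockdown are my positive controls. I also need antibodies and EdU to verify that the S6K inhibitor lowers phospho-S6, spares phospho-4EBP1 and leaves the cells arrested.

I will offer a cheaper option too, aimed only at excluding a large reduction with a confidence interval. Under either budget, working controls would make a weak drug response believable, but would not justify writing off S6K.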